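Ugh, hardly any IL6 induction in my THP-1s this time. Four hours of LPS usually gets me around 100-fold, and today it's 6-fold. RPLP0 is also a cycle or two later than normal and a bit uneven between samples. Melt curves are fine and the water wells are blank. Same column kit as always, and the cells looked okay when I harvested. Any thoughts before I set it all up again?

My best bet is poor RNA or reverse transcription, given the late, uneven RPLP0. Lower input alone should normalise out, though, so losing that much induction suggests degradation, inhibition or a separate problem with the stimulation.

Check the RNA you have before treating more cells. Run it on a gel or Bioanalyzer beside a good old prep. Smearing or weak 28S means re-extracting, with prompt lysis and fresh reducing agent if your kit uses it. Also run the cDNA neat and diluted fivefold. A shift well below 2.3 cycles indicates inhibition, so clean up the RNA with an extra wash and dry spin. If both look fine, remake the cDNA with fresh reagents, including the old RNA as a control.

Meanwhile, compare IL6 delta Cts with previous runs. If the untreated cells have more IL6 than usual, they were already activated, so check density and mycoplasma. If the treated cells have less despite good RNA, suspect the LPS or the cells. Use a fresh, well-vortexed aliquot and check for changes in passage, serum lot or PMA treatment, if used.

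An IL-6 ELISA on any saved supernatant would show whether they really responded. If you do repeat it, compare old and fresh LPS side by side, and thaw an early-passage vial if both fail.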